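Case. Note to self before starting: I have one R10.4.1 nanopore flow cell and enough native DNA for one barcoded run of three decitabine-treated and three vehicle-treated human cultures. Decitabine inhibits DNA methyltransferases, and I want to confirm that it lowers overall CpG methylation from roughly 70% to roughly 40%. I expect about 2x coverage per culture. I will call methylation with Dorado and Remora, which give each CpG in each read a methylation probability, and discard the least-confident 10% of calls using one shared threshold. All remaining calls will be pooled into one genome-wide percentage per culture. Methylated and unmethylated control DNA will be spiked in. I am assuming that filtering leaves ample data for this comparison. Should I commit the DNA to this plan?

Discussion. Your coverage is the easiest part to check. The human genome has roughly 28 million CpG sites, so 2x gives tens of millions of calls per culture. Losing a tenth leaves negligible sampling error, and your uncertainty will come mainly from variation among cultures.

The filter could still remove different things from the two groups. Treated DNA may have more mixed methylation among neighboring CpGs, giving less confident calls, and a shared threshold need not discard equal fractions. That effect can be bounded. If each culture loses 10%, even entirely one-sided removal leaves 70% reading between 67% and 78%, and 40% reading between 33% and 44%. If all the losses fell on the treated half of the data, those cultures would lose 20% and read between 25% and 50%. The drop survives. Conversely, an unchanged 70% could be pushed down only to about 62%, so filtering could not manufacture your expected result.

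Decitabine also brings something besides demethylation. It is known to be incorporated into DNA, and the caller is not trained on that base or its breakdown products, which your spike-ins will not contain either. However, it works by trapping the enzyme, so at usual doses sparse substitution is enough. Occasional odd signals might shift the estimate slightly, but are very unlikely to account for thirty points.

Treatment may also slow replication or fragment DNA, changing which sequences you sample. Yet both groups are still sampled across the same genome, and an effect this large would require a drastic enrichment of normally unmethylated regions, which modest changes in read length or cell cycle should not produce. Flow cell variation drops out because all six share one run, and your spike-ins will reveal ordinary calling error in both directions.

I am confident that none of these could plausibly hide or mimic a change of the size you expect. Commit the DNA and run the plan as written, comparing the three treated percentages with the three vehicle percentages.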